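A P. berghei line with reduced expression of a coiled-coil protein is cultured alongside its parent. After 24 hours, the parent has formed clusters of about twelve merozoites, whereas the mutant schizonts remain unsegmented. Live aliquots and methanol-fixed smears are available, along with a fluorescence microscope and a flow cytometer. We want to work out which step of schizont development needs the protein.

Plasmodium segregates its chromosomes without dismantling the nuclear envelope, so one nucleus can contain several DNA spots. Three quantities follow. Replication raises DNA content, D. Segregation raises the number of foci, F. Only nuclear division raises the number of nuclei, N.

Consider an idealised cell with twelve genomes. If everything finishes, F = N = 12. If the last segregation fails, F = N = 6. If segregation succeeds but the last division, which accompanies segmentation, fails, F = 12 and N = 6. Counting spots alone confuses the first case with the third.

We therefore estimate D by flow cytometry, F by Hoechst microscopy and N by Giemsa, comparing each with the parent. Both counts use bins of 2–5, 6–10 and more than 10, because the last division carries cells past ten. Normal D with high F and low N suggests that this division failed, provided later smears exclude delay.

In segmented parents, F/N should be near one. Giemsa can underestimate N in crowded cells, and the inference is little tested, so confirmation requires envelope imaging.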